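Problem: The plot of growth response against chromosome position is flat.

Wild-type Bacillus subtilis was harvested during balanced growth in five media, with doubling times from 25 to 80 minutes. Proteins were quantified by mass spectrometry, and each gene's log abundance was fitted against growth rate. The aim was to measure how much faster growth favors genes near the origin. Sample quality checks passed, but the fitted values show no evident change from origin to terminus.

Likely cause: Five media from one experiment cannot settle this. Individual slopes reflect the errors and conditions of that experiment, often down to their sign, and a weak gradient is easily buried.

Remedy: Add all available wild-type, steady-state datasets that span a twofold or wider range of growth rates. Put them on one reference genome as copy fractions. Keep the regressions separate, because baseline differences between laboratories can imitate growth effects. For every gene in every dataset, obtain the slope k of ln(fraction) on growth rate and its standard error SE from at least three conditions. Average the slopes with weights of 1/SE², keeping genes that most datasets cover and watching for small datasets with implausibly tight errors. Replot against position.

Verification: Show the individual datasets' trends and their agreement in sign. Repeat the calculation on roughly 100 random subsets of conditions per size, at several sizes. If the correlation keeps gaining strength up to the largest, the underlying association is probably stronger than your estimate. The result describes an average across environments.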